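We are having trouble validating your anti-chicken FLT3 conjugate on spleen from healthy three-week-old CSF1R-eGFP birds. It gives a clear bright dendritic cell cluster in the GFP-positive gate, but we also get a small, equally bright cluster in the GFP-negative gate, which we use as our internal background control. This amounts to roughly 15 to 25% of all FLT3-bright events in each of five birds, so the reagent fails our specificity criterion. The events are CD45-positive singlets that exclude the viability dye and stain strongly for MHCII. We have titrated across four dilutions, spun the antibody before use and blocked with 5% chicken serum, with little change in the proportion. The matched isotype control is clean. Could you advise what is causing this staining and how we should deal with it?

These are most likely real dendritic cells that lack detectable GFP, and the antibody is probably staining them correctly. A discrete, live, CD45-positive, MHCII-high cluster with the same FLT3 intensity as your known DCs fits that well. Nonspecific binding would usually shift with titration or blocking, and your spin, viability gate and isotype argue against aggregates, dead cells and Fc binding.

The difficulty is using the GFP-negative gate as background, which assumes that the reporter labels every DC. At this age, roughly a fifth of splenic cDCs are GFP-negative or low, so your proportion is as expected. They carry as much surface CSF1R as the rest, but the transgene does not faithfully track the protein.

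To confirm, co-stain for XCR1 with fluorescent chicken XCL1, including a fluorescence-minus-one (FMO) control for each marker. Keep the viability dye, since XCL1 also binds dead cells. Gate live CD45-positive singlets, select the FLT3-bright, MHCII-high cells, and only then display GFP. If the GFP-positive and GFP-negative cells have matching XCR1 and scatter, with no MRC1L-B (KUL01), CD3 or Bu-1, both are cDCs. Bu-1 is particularly useful because B cells also express abundant MHCII. A non-transgenic spleen will show whether the cells are truly negative or a dim tail cut off by your gate. If you fix or permeabilise, repeat on fresh cells, as either can reduce GFP.

For evidence independent of the antibody, sort both clusters alongside FLT3-negative cells and measure FLT3, XCR1 and eGFP transcripts by RT-qPCR. Comparable FLT3 and XCR1 in both clusters would confirm their identity, and eGFP would show whether the transgene is off. If the GFP-negative cluster lacks FLT3 transcript, cross-reactivity or fluorochrome binding becomes the concern, and the next step is to test another conjugate and competition with excess unlabelled antibody.

For validation, we recommend replacing the GFP-negative gate with CD3-positive T cells as your internal negative, using the FMO to place the boundary and keeping the dilution with the best separation. Count cDCs as all live FLT3-bright, XCR1-positive singlets, whatever their GFP, since gating on GFP first would miss 15 to 25% of them in your birds.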